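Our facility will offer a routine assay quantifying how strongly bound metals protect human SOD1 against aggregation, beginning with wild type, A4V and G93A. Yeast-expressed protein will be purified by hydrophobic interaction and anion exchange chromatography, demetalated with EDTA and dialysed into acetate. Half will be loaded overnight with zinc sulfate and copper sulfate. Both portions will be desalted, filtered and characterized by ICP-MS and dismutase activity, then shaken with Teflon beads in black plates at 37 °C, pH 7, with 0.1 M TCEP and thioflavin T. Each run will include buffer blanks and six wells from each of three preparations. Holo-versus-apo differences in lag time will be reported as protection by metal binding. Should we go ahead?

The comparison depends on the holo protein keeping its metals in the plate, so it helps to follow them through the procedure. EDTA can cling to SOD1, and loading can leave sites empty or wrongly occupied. Dialysis, desalting, ICP-MS and activity deal reasonably with those faults. What could loading do to the protein that they would miss? Until copper reaches its site, it is a free redox catalyst, and here it has all night to act with dissolved oxygen. Human SOD1 has free cysteines at positions 6 and 111, and copper readily promotes thiol oxidation, sometimes to acids that even 0.1 M TCEP cannot reduce. Neither residue is an active-site ligand, so an oxidized preparation could show full metal content and normal activity.

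Only the holo half gets this exposure. If the modification hinders aggregation, your assay would exaggerate protection by metals, perhaps by different amounts for each variant. I cannot tell how large that effect would be, but replicates and buffer blanks cannot separate it from metal binding.

Do not offer the assay as written. Keep some of each variant as isolated from yeast, and compare it with the apo and reloaded forms by intact mass, looking for gains of 32 or 48 Da. If reloading adds oxygen, use the as-isolated protein as the metal-bound arm and report its measured occupancy.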